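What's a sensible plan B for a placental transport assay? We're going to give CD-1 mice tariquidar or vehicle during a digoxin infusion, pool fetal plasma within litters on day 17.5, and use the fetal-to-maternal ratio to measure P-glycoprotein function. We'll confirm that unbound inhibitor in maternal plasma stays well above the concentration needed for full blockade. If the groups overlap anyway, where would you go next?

Best answer: Most people would suspect underdosing, but your exposure check covers that.

What remains untested is whether the tracer actually visits the site you're blocking. Flow through an unguarded side channel carries on regardless of a pump, and the more it dominates, the less the pump's state matters.

Here the likely side channels are connexin26 gap junctions. They join the mouse placenta's two syncytial layers, bridging the interface where P-glycoprotein works. Digoxin is slim enough to fit and slow to cross lipid, so it probably goes through them. However well it performs in cell assays, even total loss of the transporter barely raises its fetal ratio. Overlapping groups could therefore make you discard an inhibitor that worked.

I'd move to a bulky, lipophilic substrate, preferably now. Paclitaxel's ratio rises roughly sevenfold with complete loss of activity at this age. Begin with about 3 µg/h under the skin for 48 hours, check that concentrations have levelled off, and get your quantification limit down to 0.2 ng/mL. Reserve plasma from both arms for equilibrium dialysis. Expect unbound fractions near 0.20 in fetuses and 0.07 in dams, but correct the ratios with your own values.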